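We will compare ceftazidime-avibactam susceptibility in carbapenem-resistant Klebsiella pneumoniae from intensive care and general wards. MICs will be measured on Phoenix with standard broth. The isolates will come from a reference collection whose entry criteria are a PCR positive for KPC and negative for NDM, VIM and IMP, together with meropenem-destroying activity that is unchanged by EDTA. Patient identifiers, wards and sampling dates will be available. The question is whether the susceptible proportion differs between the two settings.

Classify each isolate directly from its Phoenix MIC, counting 8/4 mg/L or lower as susceptible and anything higher as resistant.

That reading misleads when an isolate makes a metallo-β-lactamase, a zinc-dependent enzyme that avibactam cannot block. In standard Phoenix broth, some Enterobacterales with working NDM or VIM enzymes test susceptible. Here, however, entry to the collection requires both gene and activity results showing the serine enzyme KPC and no metallo-β-lactamase. The concern does not apply, and the analysis will proceed in the ordinary way.

1. Retain the first isolate from each patient, so that repeatedly sampled patients carry no extra weight. Assign it to the ward where the specimen was taken.
2. Accept runs that meet routine quality control. Repeat failed runs, and list by ward group any isolates left without a valid MIC.
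3. Tabulate the MIC distribution in each group. Keep readings at the ends of the panel's range as inequalities.
4. Divide the susceptible count by the number with valid results in each group. Give each proportion a 95% Wilson confidence interval.
5. Subtract the general ward proportion from the intensive care proportion. This difference, with its 95% Newcombe interval, is the primary result.
6. Compare the groups with a two-sided Fisher's exact test at the 0.05 level. Interpret the outcome alongside the interval, which shows how large a difference remains compatible with the data.
7. Describe the sampling period and entry criteria, and state that the findings concern KPC-producing K. pneumoniae.

All valid susceptible results will enter the comparison as measured.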